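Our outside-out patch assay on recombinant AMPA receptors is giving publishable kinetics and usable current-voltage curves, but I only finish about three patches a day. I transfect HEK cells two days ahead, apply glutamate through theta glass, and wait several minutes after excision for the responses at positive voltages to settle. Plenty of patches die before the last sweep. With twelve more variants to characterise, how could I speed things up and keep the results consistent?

That wait is probably endogenous polyamines washing out, so try removing it through the internal. If rectification matters, include 100 µM spermine to hold the block steady. If you want unblocked currents, omit spermine and use 10 mM Na2ATP, which binds residual polyamines. Check on wild type that early and late curves agree, then keep that internal for every variant, without pooling across solutions.

Collect kinetics at −60 mV immediately, then run the voltage series in 20 mV steps, completing one pass before repeating so that dying patches still yield a curve. Finish at −60 mV to check rundown.

If survival still limits you, fire-polish the pipettes, slow the theta flow and try cells 24 hours after transfection. Stagger transfections so that two variants and wild type are ready each day.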